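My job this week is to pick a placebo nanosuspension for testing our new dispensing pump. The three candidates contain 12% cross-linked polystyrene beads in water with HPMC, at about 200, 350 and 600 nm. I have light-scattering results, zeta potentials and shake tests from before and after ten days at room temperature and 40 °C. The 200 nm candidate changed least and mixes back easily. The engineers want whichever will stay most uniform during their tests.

Is there any reason to distrust the smallest one? There would be if these were crystals of an appreciably soluble drug. Fine crystals can dissolve and feed sparse needles that light scattering misses, particularly in warm storage, and I would then need microscopy before ranking them. But these beads are cross-linked polystyrene. They cannot dissolve in water and recrystallise, and the placebo contains no drug that could. That leaves clumping and settling, which my measurements already cover.

I will do the ordinary comparison. First I will check that all samples were shaken alike and diluted in the same filtered medium. Next I will compare the changes in Z-average and PDI with the scatter between replicates. Then I will confirm that zeta potential held and that no cake remained after shaking.

Provided those records are in order, I will recommend the 200 nm candidate and verify it on a second preparation. My note will say that it kept its size and redispersibility for ten days at both temperatures. If the pump tests run longer, I will remeasure it along the way.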